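Turning something down is easily mistaken for turning it off, and a sensitive response can run on the remainder. I have been reading about plant cells with an inducible gene for making the hormone auxin. Even uninduced, they can express enough to boost callus growth. Induction then adds little, and the gene looks useless until the line is compared with cells that lack the construct. That bears on my next job.

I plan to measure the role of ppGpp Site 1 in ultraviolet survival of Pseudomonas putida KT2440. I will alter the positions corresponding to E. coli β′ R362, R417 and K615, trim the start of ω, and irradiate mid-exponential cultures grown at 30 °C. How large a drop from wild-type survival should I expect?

My mutant is the uninduced line, an assumed zero that may already deliver much of the benefit. The drop could be small even if the site dominates, and I might dismiss it. In E. coli, this design from low-resolution structures spares most of the guanine pocket and gives a misleadingly mild phenotype, probably through continued binding. I cannot assume the same of Pseudomonas.

Nor can I simply omit polymerase as one omits a transgene. I will instead make the equivalent of β′ K615A I619A D622A Q623A with full-length ω, which in E. coli removes base recognition and nearly reproduces ppGpp-null sensitivity. I will include a ppGpp-null strain, and measure radiolabeled ppGpp binding to wild-type and mutant elongation complexes before drawing anything from a small drop.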